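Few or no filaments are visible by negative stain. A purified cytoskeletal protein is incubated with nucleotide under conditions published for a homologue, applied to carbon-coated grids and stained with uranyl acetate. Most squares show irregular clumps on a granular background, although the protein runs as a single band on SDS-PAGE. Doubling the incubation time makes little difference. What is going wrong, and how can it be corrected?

Most likely the protein is aggregating in a buffer that suits the homologue but does not support its own assembly. A single band on SDS-PAGE says nothing about folding, and longer incubation will not rescue aggregates. The other main possibilities are that the protein is below its critical concentration, or that filaments form but are lost on the grid.

To distinguish these, spin samples with and without nucleotide at about 100,000 g for 20 minutes at the assembly temperature, then run supernatants and pellets on a gel. Pelleting in both suggests aggregation, little in either suggests poor assembly, and nucleotide-dependent pelleting points to the grids.

For aggregation, gel filter the protein and use the non-void peak fresh, with a clarifying spin just before assembly. Screen pH 6.5 to 7.5 and 50 to 300 mM KCl, starting with 5 mM magnesium chloride and 1 to 2 mM fresh nucleotide. If clumps persist, remove any tag, express at a lower temperature or widen the pH screen. Physcomitrella FtsZ1-2 and FtsZ2-1, for example, tend to aggregate at neutral pH or in high salt, but assemble in sodium-free glycine buffer at pH 10 with 100 mM KCl.

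If the protein stays soluble, try 2, 5, 10 and 20 µM at 25 to 37 °C. Sample at one, five and fifteen minutes, since filaments can disappear as nucleotide runs out. A regenerating system or a slowly hydrolysed analogue, such as GMPCPP for tubulin relatives, can keep them around.

If the grids are at fault, glow discharge them just before use, apply the sample for 30 to 60 seconds, blot and stain immediately with filtered 1 to 2% uranyl acetate. Skip water washes and avoid diluting, as both can disassemble filaments. Also avoid phosphate buffer, which precipitates uranyl salts and can produce just this appearance. A grid of buffer and nucleotide alone checks that in minutes, so include one first.

Should nothing work, run the homologue as a positive control, measure your protein's nucleotide hydrolysis, and consider whether it needs a partner protein or membrane to assemble.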